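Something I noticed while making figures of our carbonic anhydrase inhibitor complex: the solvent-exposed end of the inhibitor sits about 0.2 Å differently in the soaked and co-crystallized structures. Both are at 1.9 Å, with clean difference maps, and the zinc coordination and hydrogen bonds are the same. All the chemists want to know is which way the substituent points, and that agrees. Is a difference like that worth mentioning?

No, 0.2 Å is about the coordinate uncertainty you'd expect at 1.9 Å for a solvent-exposed group, which is usually the most mobile part of a ligand. Tell the chemists that the substituent points the same way in both structures. Use whichever has the clearer density for the figure, and note in the legend that soaking and co-crystallization gave the same binding mode.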